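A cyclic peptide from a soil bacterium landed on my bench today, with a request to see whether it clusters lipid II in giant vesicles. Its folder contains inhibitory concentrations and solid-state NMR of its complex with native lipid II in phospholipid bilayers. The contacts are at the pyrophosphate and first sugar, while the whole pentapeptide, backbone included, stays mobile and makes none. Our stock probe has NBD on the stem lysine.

Can I use that stock? Lysine labelling can conceal clusters when a ligand engages the stem, and neither a micelle model nor a mobile side chain alone would rule that out. These spectra, though, come from bilayers and show that the entire stem is free, including its backbone. The dye sits on a part this peptide does not use, so I have no reason to make a tail-labelled version. I will put the usual probe into DOPC vesicles at about 0.4 mol% and compare treated with untreated vesicles at 488 nm.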